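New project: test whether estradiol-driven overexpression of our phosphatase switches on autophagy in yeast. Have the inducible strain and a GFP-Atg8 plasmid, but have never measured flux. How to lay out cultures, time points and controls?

Use the GFP-Atg8 cleavage blot, comparing estradiol with vehicle over time. GFP survives in the vacuole after Atg8 is degraded, so accumulating free GFP reports flux.

Grow three independent transformants in selective medium at 30 °C to an OD600 of about 0.2. Split each between 100 nM estradiol and matched ethanol, and sample at 0, 2, 4 and 6 hours. Dilute with matching warm medium to stay below OD 1, since nutrient depletion itself induces autophagy.

Include these controls:

- A strain with the estradiol-responsive transcription factor but no inducible phosphatase reveals effects of the induction system.
- Rapamycin at 200 ng/mL for 2 to 4 hours shows that the assay works, though not how sensitive it is in dividing cells.
- An induced atg1 deletion shows whether cleavage requires autophagy.
- A catalytically dead phosphatase, added once you see an effect, tests whether activity matters.

Harvest 1 to 2 OD units into 10% TCA, and run about 0.2 OD units per lane on a 12% gel. Probe for GFP, Pgk1 and, if possible, your phosphatase. The fusion runs near 40 kDa and free GFP near 27 kDa. Quantify free GFP over total GFP from unsaturated exposures, because Atg8 expression can rise too.

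Pilot one transformant with 10, 100 and 1,000 nM estradiol first, watching growth. If the effect is small, switch to Pho8Δ60, which resolves modest differences better. Division can dilute either signal, so before accepting a negative, repeat Pho8Δ60 after arresting both estradiol and vehicle cultures with 200 mM hydroxyurea for 4 to 8 hours. Check that hydroxyurea alone leaves activity at baseline.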